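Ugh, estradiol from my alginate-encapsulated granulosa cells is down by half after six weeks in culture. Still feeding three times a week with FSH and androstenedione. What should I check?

Check progesterone in your saved medium first. The likeliest cause is that the granulosa cells are luteinizing and losing FSH responsiveness and aromatase, which is common by six weeks. Pair that with a live/dead stain and DNA content on a few beads.

- If progesterone is steady or rising and the cells are alive, suspect luteinization, and confirm with lower Cyp19a1 and Fshr. Reduce or remove serum, keep FSH modest (around 1 to 10 ng/mL), and try IGF-1 at 10 to 50 ng/mL. Prevention works better than rescue.
- If both steroids have fallen along with DNA, you are losing cells. Dead centers suggest hypoxia, so use beads under about 500 µm, fewer cells and shallower medium. Scattered death suggests poor matrix support, which RGD alginate or collagen can help.
- If the drop was sudden, suspect the reagents or assay. Try fresh FSH and androstenedione, and rerun early and late samples on one plate, matched for time since feeding.

To see whether the culture is recoverable, give matched beads fresh FSH or 10 µM forskolin for 48 hours, both with androstenedione. Rescue by fresh FSH implicates your old stock, while rescue by forskolin alone suggests lost receptor signaling. If neither works, restart with minimally cultured cells from immature follicles, and consider including theca cells for longer runs.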